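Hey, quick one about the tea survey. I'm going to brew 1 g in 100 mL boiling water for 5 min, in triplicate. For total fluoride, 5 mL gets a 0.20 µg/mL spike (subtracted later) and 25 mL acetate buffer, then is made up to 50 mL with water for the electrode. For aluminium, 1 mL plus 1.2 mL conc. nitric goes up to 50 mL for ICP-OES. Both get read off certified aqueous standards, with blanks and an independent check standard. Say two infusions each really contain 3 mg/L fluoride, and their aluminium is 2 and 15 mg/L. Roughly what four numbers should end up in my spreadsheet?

The electrode responds only to free fluoride, and aluminium binds fluoride tightly. Acetate buffer sets the pH and ionic strength, but it is poor at releasing that bound fluoride, which is why total fluoride buffers contain CDTA or citrate. ICP-OES breaks everything apart in the plasma, so it sees aluminium whatever it was bound to.

Your 3 mg/L fluoride is about 160 µM, against roughly 75 and 560 µM aluminium. Tea's organic ligands hold some of that aluminium, and the tenfold dilution helps, but there's enough to tie up some fluoride in the first tea and much of it in the second.

So, after dilution correction, expect aluminium close to 2 and 15 mg/L, but fluoride at very roughly 2 to 2.5 mg/L in the first and 1 mg/L in the second. The exact shortfall depends on the pH and the tea, but the high-aluminium infusion will falsely look lower in fluoride. Subtracting the spike won't correct that, since some of the spike gets bound too, and your blanks and aqueous check standard will look fine because they lack the aluminium.

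Switch to a TISAB containing CDTA or citrate for both samples and standards, allow time for the complexes to break up, and check spike recovery against an unspiked portion of your highest-aluminium tea. With full recovery, you should get about 3 and 3 mg/L fluoride alongside 2 and 15 mg/L aluminium.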